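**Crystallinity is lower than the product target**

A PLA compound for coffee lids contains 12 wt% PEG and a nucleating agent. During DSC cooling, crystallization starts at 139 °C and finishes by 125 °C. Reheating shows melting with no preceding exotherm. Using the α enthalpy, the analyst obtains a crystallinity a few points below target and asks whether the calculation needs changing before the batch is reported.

**Diagnosis:** The α enthalpy is correct. Form assignment becomes tricky when PEG blends crystallize below 100 °C, where α can be mistaken for α′ and further α′ can grow unseen during reheating. This compound finished crystallizing above 120 °C, so α applies throughout. Switching to the smaller α′ enthalpy would only raise the number artificially.

**Action:** Confirm the ordinary calculation.

1. Plot both runs as specific heat against the compound's liquid heat capacity baseline.
2. Integrate the excess from the melt to each temperature T, in °C.
3. Divide by the true PLA mass fraction, allowing for the nucleating agent and any PEG that has seeped out.
4. Divide by 45.7 + 0.74T − 0.0011T² J/g, and take the cooling maximum.
5. Verify that the cooling and heating integrals agree just above the glass transition.

**If it remains low:** Check that the target was set with the same enthalpy calibration, as alternatives give higher values. If it was, report the shortfall and name the calibration.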